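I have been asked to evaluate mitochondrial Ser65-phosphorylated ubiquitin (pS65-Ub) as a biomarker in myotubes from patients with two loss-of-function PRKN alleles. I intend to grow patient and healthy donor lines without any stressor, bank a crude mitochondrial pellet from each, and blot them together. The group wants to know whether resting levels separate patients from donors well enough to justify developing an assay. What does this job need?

Most people would start by enriching mitochondria, since the mark is scarce. But in untreated parkin-null flies, crude fractions show little rise over wild type even though pS65-Ub is abundant in whole lysate. Perhaps the damaged mitochondria carrying it get discarded. Human myotubes need not behave like flies, but if they do, I could reject a useful biomarker over a preparation artefact.

So the first job is to split one harvest each of patient and donor myotubes. Half gets our usual enrichment. Half goes straight into cold RIPA with protease and phosphatase inhibitors, sits on ice for 10 minutes, and is cleared at 21,000 × g. I'll load equal protein from all four samples on one membrane and read one exposure, including PINK1-knockout cells to check the signal's identity.

What matters is whether any patient excess in lysate survives in the fractions. Merely seeing signal in a pellet won't answer that. I'll bank whole lysates for the biomarker evaluation, and add pellets only if they preserve a difference seen in lysate.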